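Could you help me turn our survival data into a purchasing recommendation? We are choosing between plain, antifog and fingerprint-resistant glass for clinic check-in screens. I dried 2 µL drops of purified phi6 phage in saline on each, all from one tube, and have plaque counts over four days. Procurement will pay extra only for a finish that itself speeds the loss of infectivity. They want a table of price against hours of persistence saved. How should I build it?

The hours saved need checking before you price them. Drops usually spread on antifog glass and bead on fingerprint-resistant glass. Spreading a dose over ten times the area can cut survival roughly fivefold, so your table could credit a finish for spreading alone.

Your existing data, reported with their densities, describe clean splashes. If procurement wants an effect beyond spreading, follow this plan.

1. Measure the area under a 2 µL saline drop on each cleaned finish from scaled photographs. Your original density was concentration × volume divided by that wetted area.

2. Rerun all finishes at one density, several logs above detection. Ideally, apply an equal dose and volume to equal marked patches, watching for retraction or overflow. If the liquid will not stay put, make each concentration equal to target density × footprint / drop volume. At 10⁴ units/mm², footprints of 2.5 and 12 mm² need 2.5 × 10⁴ and 1.2 × 10⁵ units. Disclose the differing doses and drying times.

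3. Run every finish at one tenth of that density too.

4. Keep temperature and humidity constant, sampling from deposition until nothing is detectable. Regress log titer on log time, dropping time zero and permitting curvature. Estimate when each fit reaches the same detection limit, with confidence intervals.

5. Graph log survival time against log density. Finishes sharing a curve show no evident benefit beyond spreading, whereas one lying below plain glass probably offers something more.

6. On plain glass, verify that doubling both dose and area leaves survival similar.

Now calculate hours saved against plain glass at matched density, and put those values and their intervals beside the prices. Tell procurement that density and drying speed are not fully disentangled, and that purified phage in saline does not establish performance on greasy or continuously wet screens.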